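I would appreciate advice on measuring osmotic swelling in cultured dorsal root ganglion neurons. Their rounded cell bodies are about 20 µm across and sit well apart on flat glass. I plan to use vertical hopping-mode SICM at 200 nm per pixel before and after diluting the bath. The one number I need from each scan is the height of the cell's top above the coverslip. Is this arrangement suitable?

Yes, it is. Vertical scans lose bare, sharp porous silicon needles and leave the sides of neuronal cell bodies unresolved, so either target would call for a tilted pipette. You need only the broad top and the glass, both of which face the pipette and register normally. Unresolved flanks do not change the distance between them. Include bare coverslip in every frame, allow enough hop height to clear the swollen cell, and subtract a plane fitted to the glass. Keep the pipette vertical and compare each cell's top height before and after dilution.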